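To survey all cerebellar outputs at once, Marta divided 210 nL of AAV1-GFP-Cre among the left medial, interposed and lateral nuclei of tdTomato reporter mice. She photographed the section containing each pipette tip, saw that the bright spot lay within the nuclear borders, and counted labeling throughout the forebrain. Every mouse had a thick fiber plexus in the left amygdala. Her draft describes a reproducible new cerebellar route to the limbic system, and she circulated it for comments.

The draft cannot yet assign these fibers to the cerebellum. Virus can infect the parabrachial nucleus despite a tidy injection spot, probably by traveling along the superior cerebellar peduncle, which that nucleus surrounds. Parabrachial neurons project heavily to the amygdala, and minimal Cre turns the reporter fully on. Repeating the surgery can simply repeat the error. I recommend these revisions, of which the first two matter most.

1. Go beyond the pipette-tip sections. Track the peduncle forward through the entire left parabrachial nucleus, external lateral part included, and examine adjacent cerebellar tissue and the vestibular and cochlear nuclei.

2. Photograph GFP in the parabrachial nucleus, injection core and ventrolateral thalamus without changing settings. Genuine cerebellar recipients should have dim nuclei. Parabrachial cells rivaling the core were probably infected directly, although this is only a rough test.

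3. Survey parabrachial destinations. Dense ipsilateral central and basomedial amygdala fibers, reuniens somata and perhaps suprachiasmatic somata are warnings.

4. Drop mice with substantial parabrachial infection or strong labeling of its outputs, which may mean this whole cohort. Note trace infection in any retained, and ask whether unexpected labeling rises with it.

5. Check each region against classical tracing. Familiar targets such as contralateral red nucleus and motor thalamus should predominate, and they remain credible. Call parabrachial targets lacking established input from the injected nuclei unresolved. A direct amygdala projection needs independent support, such as retrograde labeling of cerebellar neurons from the amygdala.

6. Treat isolated cortical or striatal cells as possible two-synapse spread, and area postrema cells as possible spread through blood.

7. Repeat with less virus, placed dorsally and away from the peduncle, at the cost of some coverage.

Support for this artifact is sparse and qualitative, and no volume or exclusion threshold has been validated. Marta's pathway could still exist, but these brains do not establish it.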